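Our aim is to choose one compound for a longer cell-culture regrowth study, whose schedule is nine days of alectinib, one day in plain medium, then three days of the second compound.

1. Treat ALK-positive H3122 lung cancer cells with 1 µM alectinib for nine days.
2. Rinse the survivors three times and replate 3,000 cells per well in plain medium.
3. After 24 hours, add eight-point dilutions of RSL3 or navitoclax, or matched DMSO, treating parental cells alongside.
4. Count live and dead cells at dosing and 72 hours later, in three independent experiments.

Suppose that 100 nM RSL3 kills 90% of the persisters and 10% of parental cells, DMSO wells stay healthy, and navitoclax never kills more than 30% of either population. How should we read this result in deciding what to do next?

The day in plain medium catches my attention, because persister sensitivity can fade once alectinib is withdrawn. Navitoclax in particular might work better while ALK inhibition keeps BIM high. But the regrowth study includes the same gap, between the same nine day and three day treatments. A vulnerability that disappears within that day would be of no use there, so the comparison is the relevant one.

I next wonder whether more navitoclax would change the ranking. It never exceeds 30% killing across eight concentrations, so, assuming a conventional range, I expect that going higher would mostly add nonspecific toxicity. More RSL3 is not obviously better either. At 100 nM only a tenth of the persisters remain to be killed, while nine tenths of the parental cells remain to be harmed, so a higher dose would probably narrow the separation.

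Could handling explain the result? Rinsing and replating stress cells, and sparse cultures tend to be more prone to ferroptosis. Yet the DMSO wells stay healthy, which rules out handling alone as the cause of death, and parental cells treated alongside largely survive, which argues against the culture conditions making everything sensitive. The exact percentage could shift with density, but I doubt that would reverse so large a lead. Slow persister growth is not being mistaken for killing either, since live and dead cells are counted at both ends of treatment.

The surviving 10% might repopulate the culture, and these counts do not prove that death occurs through ferroptosis. Neither point holds up the choice. The first is what the longer study will measure, and the second is not needed to select a compound.

I read this, with good confidence, as strong and selective killing of alectinib persisters by RSL3 on the intended schedule. I would take RSL3 at 100 nM into the regrowth study as planned.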